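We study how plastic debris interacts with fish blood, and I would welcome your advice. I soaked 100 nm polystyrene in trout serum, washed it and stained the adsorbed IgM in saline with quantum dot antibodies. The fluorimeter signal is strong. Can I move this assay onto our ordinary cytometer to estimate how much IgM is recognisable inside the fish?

Yes, but add staining in IgM-depleted 50% serum, with depletion verified. Surrounding proteins can suppress labelling by roughly 80–95% while the target stays attached, so saline exaggerates recognition. Trout may differ, which this comparison will reveal.

Begin around 10¹² particles/mL in every tube, deliberately illuminating many together, because dilution loses them in noise. Increase probe to saturation in each medium and compare unwashed, blank-corrected signals.

To interpret a drop, wash serum-exposed particles and stain in saline, then separately put prestained particles into serum. Normal brightness in both implicates blocked binding rather than IgM loss or optics.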